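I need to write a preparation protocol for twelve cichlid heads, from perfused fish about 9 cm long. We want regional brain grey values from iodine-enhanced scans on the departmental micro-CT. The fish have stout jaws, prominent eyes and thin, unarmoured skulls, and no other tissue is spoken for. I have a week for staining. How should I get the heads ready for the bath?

Most people would worry about getting stain through the skull, but in unarmoured fish this small it arrives within days by way of the skin, nostrils, mouth and cut neck.

The bath will also stain everything else, and something near my target may take up far more than the target does. Very opaque objects act as unintended X-ray filters. They harden the beam along particular paths, producing streaks and dark bridges that no overall calibration removes.

Pilot observations in fish point to the lenses. If I leave them, brain near the orbits may read falsely low by an unknown amount, spoiling the regional comparison.

My protocol will therefore begin with removing both lenses. I'll keep the head wet, make a short slit at the rim of each cornea, snip the ligament and muscle, and lift the lens clear. The eye cups remain in their sockets and the braincase remains unopened. Each head then gets 50 mL of 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and changed daily. I'll start with four days, scanning a pilot head at each change to settle the time.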